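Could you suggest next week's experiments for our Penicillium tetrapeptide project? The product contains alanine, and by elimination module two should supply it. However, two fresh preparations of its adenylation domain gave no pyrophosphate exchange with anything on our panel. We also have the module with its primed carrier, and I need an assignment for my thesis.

Your preparations may be fine, since exchange misses enzymes that cannot run adenylation backwards.

1. Repeat the whole panel with ATP, magnesium and 150 mM hydroxylamine at pH 8 and 30 °C for 16 hours. This traps the forward product as a hydroxamate.
2. Develop with acidic ferric chloride, centrifuge and compare absorbances at 540 nm with controls lacking enzyme or amino acid.
3. Load your primed module with the winner and measure its intact mass. One alanine adds 71.08 Da. Supply only about two equivalents of substrate and ATP, as an excess can stack several residues.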